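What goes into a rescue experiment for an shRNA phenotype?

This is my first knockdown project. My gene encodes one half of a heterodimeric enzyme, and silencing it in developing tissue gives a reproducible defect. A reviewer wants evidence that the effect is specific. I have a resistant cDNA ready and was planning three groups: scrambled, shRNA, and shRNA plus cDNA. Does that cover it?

**Best answer:** Add a group receiving shRNA plus both subunits, expressed in the same cells, and another receiving shRNA plus only the partner.

An obligate subunit can aggregate or remain inactive when unpaired, and cells may have little spare partner even when its gene is untouched. Your third group could therefore fail with an entirely specific shRNA, so don't treat that outcome as proof of off-targeting. Recovery with both subunits, but neither separately, supports specificity. Some subunits do rescue unaided, so keep your original groups to find out.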